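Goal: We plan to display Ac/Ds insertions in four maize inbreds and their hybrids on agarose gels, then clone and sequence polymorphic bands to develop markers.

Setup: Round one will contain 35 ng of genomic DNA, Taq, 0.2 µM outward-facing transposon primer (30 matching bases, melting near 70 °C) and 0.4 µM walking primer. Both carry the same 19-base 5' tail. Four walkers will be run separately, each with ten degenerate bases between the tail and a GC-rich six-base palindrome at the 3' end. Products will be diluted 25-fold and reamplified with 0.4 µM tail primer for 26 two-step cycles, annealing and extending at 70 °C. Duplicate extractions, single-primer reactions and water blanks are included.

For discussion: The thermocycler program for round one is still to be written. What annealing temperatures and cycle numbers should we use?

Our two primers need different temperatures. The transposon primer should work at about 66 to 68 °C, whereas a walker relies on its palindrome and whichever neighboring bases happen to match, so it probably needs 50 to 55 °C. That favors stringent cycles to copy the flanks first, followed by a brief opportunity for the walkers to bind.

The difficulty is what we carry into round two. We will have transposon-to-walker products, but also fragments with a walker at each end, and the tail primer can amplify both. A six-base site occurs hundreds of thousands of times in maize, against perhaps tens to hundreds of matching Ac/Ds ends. But how often will any one of those sites actually be primed? Ten degenerate bases make about a million variants, so each is present at only about 0.4 pM. Even allowing for partial matches, walker priming should be inefficient. A true junction needs one such event, on a strand already multiplied by the transposon primer, whereas background needs two. Counting sites therefore overstates the background. The main risk is allowing enough permissive cycles for those double events to accumulate.

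We should denature at 95 °C for two minutes and run 20 cycles annealing at 68 °C, followed by just three annealing at 55 °C. Each cycle should have 15 seconds at 95 °C, 30 seconds of annealing and 90 seconds at 72 °C. The products can then go into the tail-primer reaction as planned.

I expect discrete bands that require both primers to be junctions, although the priming efficiency is uncertain. Our single-primer reactions will test that, and if a walker produces bands alone, we should first cut back its permissive cycles.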